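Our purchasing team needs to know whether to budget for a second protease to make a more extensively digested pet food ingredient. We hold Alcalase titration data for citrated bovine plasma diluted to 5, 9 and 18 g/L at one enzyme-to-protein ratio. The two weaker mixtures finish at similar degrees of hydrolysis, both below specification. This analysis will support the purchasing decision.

We will not treat that plateau as Alcalase's limit, because plasma's small solutes can suppress measured hydrolysis by about a third even in dilute runs. We will dialyse plasma cold against distilled water (14 kDa cutoff) until the bath stays near 1 µS/cm, remeasure protein, and recalculate dilutions and doses. Evidence for the effect is narrow, so we will digest dialysed and untreated portions together at 5 and 18 g/L. If dialysed plasma meets specification, we will cost desalting against the second protease. If production cannot desalt, the untreated results govern.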